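At first glance, I'd have said the enzyme Akt leaves its target protein complex intact, since the subunits stay together in bulk samples. But Akt binds a minute share of the complexes, and isolating those reveals a large change. Any overall reading can drown a responsive part like this.

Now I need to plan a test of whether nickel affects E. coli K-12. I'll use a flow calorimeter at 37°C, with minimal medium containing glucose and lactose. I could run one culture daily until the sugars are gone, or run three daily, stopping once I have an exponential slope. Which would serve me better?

A slope would again be one reading for several processes, letting quiet or opposing ones hide a change. Lactose growth, which follows glucose growth, might be my Akt-bound share, and stopping early would discard it. Within the slope, maximal rate and nutrient saturation might also compensate. I could wrongly dismiss nickel, though I only suspect this from its occurrence with another metal in lactic acid bacteria.

I'll take the daily complete run, because an inhibitor can leave the opening slope intact and still act strongly. I'll plot heat flow against cumulative heat, exclude the pause between sugars, and check that heat follows biomass on each. Then I'll fit maximal rate and apparent nutrient affinity for each phase, and compare all four values with the nickel-free culture.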